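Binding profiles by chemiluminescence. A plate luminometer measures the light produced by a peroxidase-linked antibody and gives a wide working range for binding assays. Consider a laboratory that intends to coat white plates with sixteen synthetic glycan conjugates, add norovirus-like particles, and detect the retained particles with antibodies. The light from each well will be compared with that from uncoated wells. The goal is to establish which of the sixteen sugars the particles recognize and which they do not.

Obtain each glycan as both a human serum albumin (HSA) conjugate and a polyacrylamide (PAA) conjugate wherever both exist. Norovirus-like particles can bind a glycan on HSA and read negative with the same nominal glycan on PAA, and a sensitive detector cannot register particles that the well never retained. The difference is established for Lewis b with canine strain C33. For other strains, assume neither that the carriers are interchangeable nor that HSA is better. The second set doubles the reagents and recovers an occasional missed ligand.

1. Coat white high-binding plates with 1 μg of conjugate per well in 100 mM carbonate, pH 9.6, overnight at 37°C in a humidified box.
2. Block with 5% milk in PBS/0.05% Tween 20.
3. Add particles at 10 μg/ml, then primary antibody, then peroxidase-linked secondary, all in blocker. Allow 1 hour at 37°C for blocking and each incubation, and wash three times with PBS/Tween between steps.
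4. Add chemiluminescent substrate and read the light output.
5. Where the carriers disagree, inspect unrelated glycans on the positive carrier. If they stay dark, binding to the carrier alone is excluded, and the hit counts.
6. Repeat the negatives with incubations at 4°C. Cooling often stabilizes weak protein-glycan interactions, and in a few experiments C33 particles bind weakly in the cold to glycans that are negative at 37°C. A cold hit leaves the warm negative standing, so record both.
7. Compare the pattern with binding to phenotyped saliva coated at 1:1,000, or to glycosyltransferase-transfected cells alongside empty-vector controls. These mixtures corroborate a pattern without identifying an exact ligand.

In the finished profile, give the conjugate and temperature for every hit. Expect some of the sixteen glycans to stay dark throughout, and enter those as "no binding detected," followed by the conjugates and temperatures tested.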